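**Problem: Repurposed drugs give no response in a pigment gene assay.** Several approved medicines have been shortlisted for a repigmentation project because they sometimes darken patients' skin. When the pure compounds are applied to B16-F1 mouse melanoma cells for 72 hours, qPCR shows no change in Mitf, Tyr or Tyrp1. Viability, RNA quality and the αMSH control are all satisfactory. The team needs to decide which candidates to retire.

**Possible cause:** A drug may heighten the response to keratinocyte signals, which these cultures lack. The control provides its own stimulus and cannot expose this gap.

**Action:** Titrate αMSH to the highest level that is inactive alone, starting near 0.2 nM. Repeat each drug with and without it, comparing the combination against that hormone dose alone. Induction confined to the combination indicates a potentiator. Retire nothing before this retest.

**Caution:** The supporting evidence is sparse and comes from B16F10, so establish the dose in your own line and confirm hits by measuring melanin.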